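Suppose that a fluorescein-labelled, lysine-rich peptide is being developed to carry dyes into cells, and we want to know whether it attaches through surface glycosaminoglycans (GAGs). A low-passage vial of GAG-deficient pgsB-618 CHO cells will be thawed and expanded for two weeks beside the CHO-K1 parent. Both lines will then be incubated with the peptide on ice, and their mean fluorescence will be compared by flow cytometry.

This comparison requires that the mutant culture lack GAGs on the day of measurement, which a low passage number does not guarantee. A stock can harbour cells that make heparan sulfate (HS), and two weeks can turn that minority into a large majority. Such a takeover is known from one pgsB-618 stock and need not reflect instability of the line itself.

When a fraction f of the mutant culture binds like the parent, the difference between the means falls to (1 − f) times its true value. At f = 0.8, only a fifth remains, and a peptide that uses GAGs can seem indifferent to them.

Therefore, test both lines at the passage used for binding. Let trypsinised cells recover for an hour, then stain with an anti-HS antibody, including a viability dye and a secondary-only control. Examine the histogram of live mutant cells for a positive subpopulation.

A positive parent and a uniformly negative mutant justify the planned comparison. A mixed stock must be subcloned, or exchanged for a verified one, before the peptide's binding is interpreted.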